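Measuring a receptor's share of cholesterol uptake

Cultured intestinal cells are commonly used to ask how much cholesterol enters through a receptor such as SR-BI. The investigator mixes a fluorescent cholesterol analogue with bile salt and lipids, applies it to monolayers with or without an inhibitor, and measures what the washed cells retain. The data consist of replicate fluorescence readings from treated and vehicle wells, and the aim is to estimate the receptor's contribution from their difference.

Such readings arise from every route by which the analogue enters the cell. If the label lets it bypass its carrier, blocking the receptor may change little. In differentiated Caco-2 cells fed 5 mM taurocholate micelles, 10 µM BLT-1 can be expected to leave 22-NBD-cholesterol signal intact while removing over 60% of 21-methylpyrenyl-cholesterol uptake. Probe selection therefore outweighs replication.

Begin with a carrier-dependent tracer, such as the pyrene analogue or radiolabelled cholesterol. Confirm that dependence by supplying 5 µM probe for three hours in lipid mixtures with 2 and 5 mM taurocholate. The higher concentration should increase pyrene uptake by an order of magnitude or more, but NBD uptake only modestly. For lipoprotein delivery, compare serum, recombinant albumin and carrier-free medium, and suspect nonspecific entry if albumin mimics serum. Brightness is a poor guide, because even pyrene enters readily without a carrier.

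To measure uptake, wash with buffer containing 2 mM taurocholate and dissolve the cells in 0.5% SDS. Read against standards prepared in lysate, using excitation/emission wavelengths of 330/400 nm for pyrene and 470/530 nm for NBD.

Next, pilot the inhibitor with both analogues. A decline confined to pyrene supports specific inhibition. A shared decline is ambiguous until retested in cells lacking SR-BI, and no decline calls for checks of inhibitor activity and receptor expression. Calculate replication from the responsive tracer's effect and variance.

NBD is not automatically a passive standard. Its uptake can be reduced by high ezetimibe concentrations in Caco-2 cells and by SR-BI deletion in mouse macrophages. Establish its response to carriers, ezetimibe and SR-BI or NPC1L1 knockdown first. It remains the better of the two for following esterification and droplet storage.

These magnitudes rest on limited evidence, and laboratories do not all agree. Recheck them for each cell type, carrier, inhibitor and label position.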